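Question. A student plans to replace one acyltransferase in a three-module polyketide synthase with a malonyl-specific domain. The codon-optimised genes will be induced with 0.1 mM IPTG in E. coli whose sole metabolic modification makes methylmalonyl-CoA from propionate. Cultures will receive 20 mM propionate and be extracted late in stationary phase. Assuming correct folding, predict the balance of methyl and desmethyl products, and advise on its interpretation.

Model answer. The design provides one input and takes another for granted. Output then tends to reflect the neglected input and understate capacity. Fibroblasts illustrate this: given labelled galactose but little glucose, they reportedly label lipids poorly, probably for want of energy and building blocks.

Here the neglected input is malonyl-CoA, which dwindles in stationary phase while feeding boosts its competitor. Methyl product may well dominate, even twentyfold, falsely suggesting a failed swap.

Specificity remains undetermined until the shortage is relieved. The student should introduce MatC and MatB to import and activate malonate, and feed 20 mM neutralised sodium malonate alongside the propionate. This can shift the ratio over a hundredfold. The domain should be judged from those cultures, after checking that desmethyl titre rises relative to controls lacking the genes or the malonate.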